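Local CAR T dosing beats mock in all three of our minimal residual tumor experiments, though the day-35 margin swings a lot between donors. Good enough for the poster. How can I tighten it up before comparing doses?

Use the same banked donor cells across all doses, with a matched mock for each donor, so donor differences can't masquerade as dose effects. If each experiment used a different donor, though, some of that swing may be surgery day or starting burden.

First, plot individual mice by experiment to see which arm moves. Variable mock results suggest CAR-independent killing, possibly alloreactivity, which I'd suspect first because local mock cells can clear small flank remnants by day 35. Variable CAR results suggest product potency, while both shifting together suggests tumor burden.

- If mock varies, prescreen donors for low background killing and include a vehicle arm. Run cocultures for five to seven days and confirm in mice, since culture can miss it. If your cells are unexpanded, about five days of expansion may help. TRAC knockout is the fallback.
- If CAR varies, standardize expansion time and post-thaw rest, dose by viable CAR-positive cells, and check killing at low effector ratios.
- If burden varies, image before dosing, set an inclusion range beforehand, and randomize within each day.

For the comparison, try three doses in threefold steps downward from your current one, topping up with mock cells to keep total T cells constant. Start planning around eight to ten mice per arm, then refine from your observed variance. Analyze log flux over time, since day 35 alone gives background killing more weight. For an mRNA CAR, image every two days through day eight and make that early change the primary endpoint, checking beforehand that mock regression starts later. Confirm the chosen dose with a second donor.

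On the poster, show the three donors separately, because winning in each is your strongest point.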